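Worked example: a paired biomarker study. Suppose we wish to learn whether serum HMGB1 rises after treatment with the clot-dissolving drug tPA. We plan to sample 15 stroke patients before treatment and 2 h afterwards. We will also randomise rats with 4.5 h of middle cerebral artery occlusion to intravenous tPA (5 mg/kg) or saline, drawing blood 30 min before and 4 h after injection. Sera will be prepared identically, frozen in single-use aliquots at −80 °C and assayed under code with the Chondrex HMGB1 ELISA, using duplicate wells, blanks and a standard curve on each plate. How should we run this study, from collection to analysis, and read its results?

Each subject supplies its own baseline, which removes much of the variation between individuals. However, injured brain releases HMGB1 over time, so levels could climb without tPA. The saline rats address this, because they share the ischaemia, surgery and sampling times. The patients can show whether HMGB1 rises after treatment, and the rats whether tPA causes a rise.

Collect blood gently, use a fixed clotting time, centrifuge promptly and record haemolysis, since blood cells can release HMGB1. Keep occlusion and any reperfusion timing identical between rat groups. Thaw each aliquot once, place both samples from a subject on the same plate, and balance rat groups across plates. Subtract blanks, fit the standard curve and average duplicates, repeating discordant wells and diluting samples above the range. Break the code only when the values are final.

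For patients, plot all 15 pairs and report the mean change with its 95% confidence interval, using a paired t-test, on log values if skewed. For rats, compare post-injection values between groups with baseline as a covariate, counting each animal once and reporting any losses.

A positive paired change in patients means that serum HMGB1 rises within 2 h of treatment. A greater rise in tPA rats than in saline rats shows that tPA raises it in this model, and supports the same explanation in patients. Similar rises in both rat groups would point to the stroke and surgery instead.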